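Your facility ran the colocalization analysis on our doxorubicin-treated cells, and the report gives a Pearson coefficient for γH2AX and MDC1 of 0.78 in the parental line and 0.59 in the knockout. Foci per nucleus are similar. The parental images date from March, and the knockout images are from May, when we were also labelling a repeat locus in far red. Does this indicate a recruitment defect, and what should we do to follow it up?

Not on this evidence. Genotype is confounded with imaging date and labelling protocol, and either could move a Pearson coefficient from 0.78 to 0.59. Similar foci counts don't settle it, since each focus could still hold less MDC1.

I would consider these explanations, in order:

1. The extra labelling changed the sample. If it involved FISH denaturation or a different fixative, it may have weakened the staining. Check for methanol/acetic acid, used in some Cas9 FISH protocols. Applied after the antibodies, it can lower contrast and measured colocalization while leaving foci counts about the same. This may vary between labs and antibodies, so compare knockout coverslips with and without the labelling procedure, including its fixation.
2. Acquisition or staining changed. Noise, a new antibody lot or channel misalignment can all lower Pearson. Compare the metadata and nuclear background, and check alignment with multicolour beads.
3. The locus signal leaks into one measured channel, adding unmatched spots. Look for these at the locus positions, and image a locus-only control. Sequential acquisition with narrower filters usually helps.
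4. Recruitment really is reduced, in which case the difference will survive a matched experiment.

The quickest check is any parental sample from May that went through the same labelling. If it also gives about 0.6, the protocol or batch is the likely explanation. Meanwhile, ask for both sets to be reanalysed per nucleus with identical masking, since including empty background inflates Pearson.

For the deciding experiment, treat, fix, stain and image both lines together without the locus labelling procedure, in three independent repeats. Include untreated and single-stained controls, keep your original doxorubicin dose, and avoid saturated pixels. Doxorubicin itself fluoresces in the nucleus, so include treated, unstained cells too.

Segment foci on γH2AX and measure background-subtracted MDC1 enrichment within them relative to the surrounding nucleoplasm, in roughly 100 nuclei per condition. Run statistics on the repeat means. Measure γH2AX intensity and blot for total MDC1 as well, because a drop in either could mimic a recruitment defect.

If enrichment is consistently lower, confirm it by re-expressing the deleted gene or testing a second clone. A time course after 2 Gy, at about 5, 30 and 120 minutes, would then distinguish delayed recruitment from poor retention.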